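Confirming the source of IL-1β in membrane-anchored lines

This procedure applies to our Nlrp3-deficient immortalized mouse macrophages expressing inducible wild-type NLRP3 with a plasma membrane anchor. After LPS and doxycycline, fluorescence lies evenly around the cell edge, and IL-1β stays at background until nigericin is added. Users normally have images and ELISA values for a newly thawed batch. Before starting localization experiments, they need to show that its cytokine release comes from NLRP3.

Use a standard MCC950 titration and expect strong inhibition. Tags become a concern when they cluster NLRP3 and switch it on without a trigger, which appears to loosen the closed state that the drug stabilizes. These cells show even fluorescence and wait for nigericin, so that concern does not apply, and no extended inhibitor panel is needed.

1. Plate the anchored line beside cells expressing untagged NLRP3 and the knockout parent. The untagged cells verify the drug stock, while the parent shows how much release occurs without NLRP3.

2. Add MCC950 at 0.1, 1 and 10 µM to replicate wells 30 minutes before LPS and doxycycline. Match the solvent in all wells, including vehicle controls, because solvent can itself alter secretion.

3. Prime and induce for the line's usual period. Keep the timing identical across the plate so that wells accumulate comparable amounts of NLRP3 and pro-IL-1β.

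4. Stimulate with the usual nigericin dose, leaving some wells unstimulated to provide the baseline. Replenish MCC950 if you change the medium, since its binding is reversible.

5. Collect all supernatants at the same time and spin out loose cells, which would otherwise contribute intracellular cytokine. Dilute samples into the range of the ELISA standards.

6. Calculate 100 × treated/vehicle separately for each line. Expression differs between lines, so raw concentrations are a poor measure of drug response.

7. Accept the batch if release falls with dose, approaches baseline at the top concentration, and is absent from the parent. Read this in the ordinary way, as NLRP3-dependent secretion.

8. If inhibition is weak in both NLRP3 lines, prepare fresh drug and check the dilutions. A failure shared with the untagged control points to the reagent or its handling.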